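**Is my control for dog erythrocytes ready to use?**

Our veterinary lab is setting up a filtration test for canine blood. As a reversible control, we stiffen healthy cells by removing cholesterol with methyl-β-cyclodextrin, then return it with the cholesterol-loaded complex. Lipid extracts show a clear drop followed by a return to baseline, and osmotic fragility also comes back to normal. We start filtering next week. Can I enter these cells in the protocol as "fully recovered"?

**Best answer**

Not until you have looked at where the cholesterol went. Red cells can carry cholesterol-enriched domains at the rim, plus central domains rich in both sphingomyelin and cholesterol. Reloading can restore the total and the central domains while the rim stays bare and filtration stays poor. Osmotic resistance can recover in those same cells, so both your tests could pass them.

Run fresh untreated, depleted and reloaded cells from each dog together. Avoid refrigerated blood, which loses domains.

1. Keep your assay on washed-cell extracts, and exclude overshoot.
2. Dilute mCherry-D4, a non-lytic cholesterol probe, in medium containing 1 mg/mL albumin. Spin out aggregates at 20,000 g for 10 minutes. Filipin distorts the cells at useful doses.
3. Stain live cells in suspension at 0.55 µM for 25 minutes at 20 °C, and wash gently.
4. Give them four minutes on poly-L-lysine coverslips, change the medium, let them spread for four more, and take confocal images at once. Keep timing and temperature constant.
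5. Stain a separate attached sample with 0.75 µM BODIPY-sphingomyelin for 15 minutes to mark central domains.
6. Count domains per cell face, **with separate rim and centre tallies**. Brightness will not do, because the probe also binds outside domains. Confirm positions on unspread cells in uncoated chambers.

Write "fully recovered" only if content, counts and rim fraction (rim domains divided by all domains) all match untreated cells. There is no validated threshold, so fix your margins in advance from untreated replicates. Otherwise, state which features returned.

The evidence is thin, limited to room temperature and one reloading regimen, and may not carry over to dogs. First check that your untreated cells show rim domains and that depletion removes them. Expect fewer at 37 °C. It also remains unproven that these domains govern deformability, or that the probe leaves their position unchanged.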